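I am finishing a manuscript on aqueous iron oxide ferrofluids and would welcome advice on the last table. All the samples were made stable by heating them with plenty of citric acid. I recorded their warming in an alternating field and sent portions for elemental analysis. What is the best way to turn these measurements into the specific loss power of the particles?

A quick division by total iron could make your particles look half as powerful as they are. The acid leaves dissolved iron and minute fragments that add to the analysis while contributing negligible heat.

Run magnetometry on a frozen, known volume of each final fluid. After subtracting the diamagnetic background, extend the straight high-field segment to zero field. Divide that spontaneous moment by the specific magnetization of bare cores of your size to get magnetic oxide mass. Scale this to the heated volume and divide power by it. Keep elemental iron for checking what fraction is magnetic.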